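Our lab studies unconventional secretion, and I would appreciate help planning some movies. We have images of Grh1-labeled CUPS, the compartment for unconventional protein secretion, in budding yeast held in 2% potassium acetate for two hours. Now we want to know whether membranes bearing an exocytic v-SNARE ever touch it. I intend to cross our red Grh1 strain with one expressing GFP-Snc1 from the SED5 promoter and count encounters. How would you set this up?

Snc1 is the customary reporter, but it could make you miss the encounters altogether. At low expression it loses visible foci in nearly every acetate-starved cell. Its paralog Snc2 remains bright on the remodeled trans-Golgi network and also labels small structures.

First, integrate one GFP at the N-terminus of SNC2, at its own locus under the SED5 promoter, and combine it with red Grh1. Keep Snc2 green, because its mCherry fusion is dim.

Next, identify the large green foci in a companion strain carrying Drs2-3xmCherry. Drs2 spans the membrane, whereas clathrin and PI4P sensors detach during starvation. Verify that Drs2 and Snc2 coincide, since that expectation rests on each overlapping Tlg2.

Finally, establish how many cells have foci in each color, and acquire whole-cell stacks about every ten seconds. Expect brief contacts in a small minority of cells.

The evidence is limited to one background and medium, so film your Snc1 strain alongside. Diffuse Snc1 should not be called inactive, as either paralog alone supports CUPS formation.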